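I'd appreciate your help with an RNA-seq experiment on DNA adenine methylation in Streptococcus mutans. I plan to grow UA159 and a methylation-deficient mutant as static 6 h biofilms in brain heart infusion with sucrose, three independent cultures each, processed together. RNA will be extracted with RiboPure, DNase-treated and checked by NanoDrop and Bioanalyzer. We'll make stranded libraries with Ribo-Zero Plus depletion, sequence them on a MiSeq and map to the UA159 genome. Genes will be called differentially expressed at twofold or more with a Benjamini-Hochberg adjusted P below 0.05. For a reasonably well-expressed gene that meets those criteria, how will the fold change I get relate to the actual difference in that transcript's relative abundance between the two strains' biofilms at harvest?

I start from the fact that a gene's read count reflects its share of the RNA multiplied by how efficiently it is extracted, converted to library and mapped. Could those efficiencies create a false difference? They vary considerably between transcripts, with length, GC content and priming, but here the same sequence is compared between strains processed together, so they largely cancel. An artefact would need a consistent, roughly twofold bias specific to one strain. DNA adenine methylation isn't copied into RNA or the new cDNA, so I see no direct route to that.

I also wonder about depth, since a MiSeq run is modest and rRNA depletion can be incomplete. With roughly 2,000 genes, though, even a million usable reads per sample should give a well-expressed gene hundreds of counts. Counting noise is then roughly 5 to 10%, far short of twofold. Poor depletion would mainly cost you weakly expressed genes, provided that leftover rRNA reads are excluded before normalisation.

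Finally, selecting genes at a threshold favours those whose noise pushed them over it. With three cultures each, a measured 2.1-fold change might really be 1.8-fold, but a reversal of direction is unlikely for a well-expressed, significant gene.

So I'd expect your fold change to be a good estimate of the actual difference in relative transcript abundance at harvest, correct in direction and approximately correct in size. A measured fourfold increase should mean that the transcript is about four times as abundant, relative to the bulk of transcripts, averaged over the harvested biofilm.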